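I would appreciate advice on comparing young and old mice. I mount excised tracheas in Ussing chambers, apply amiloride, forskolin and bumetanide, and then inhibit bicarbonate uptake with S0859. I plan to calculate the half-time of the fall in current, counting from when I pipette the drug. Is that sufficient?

That half-time could be inflated, because S0859 can briefly push current upward, possibly through calcium-activated chloride channels. Time this rise in CFTR-blocked tracheas at both ages. Fit an exponential plus a plateau after it ends, and multiply the time constant by 0.693 for an apparent half-time. If little decline remains, report plateau inhibition.

Exclusion is safest here. CaCCinh-A01 helps only if it removes the rise while sparing cAMP-stimulated current, and in mouse trachea it can fail both requirements. Avoid subtracting any control that settles below baseline, since that cancels genuine inhibition.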